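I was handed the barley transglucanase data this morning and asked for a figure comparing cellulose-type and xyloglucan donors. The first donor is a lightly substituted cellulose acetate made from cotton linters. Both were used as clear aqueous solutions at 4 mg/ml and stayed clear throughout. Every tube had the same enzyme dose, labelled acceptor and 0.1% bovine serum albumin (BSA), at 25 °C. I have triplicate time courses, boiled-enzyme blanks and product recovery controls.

Seeing cotton beside 0.1% BSA makes me pause. When the donor is insoluble cellulose, that little protein can leave activity badly suppressed, probably because the enzyme clings to fibres and meets few chains. If these tubes held actual linters, I would take both donors through a BSA series reaching 3% and beyond, and check how much enzyme I could wash back off the cotton.

But cotton was only the starting material. This derivative was in solution throughout, just like the xyloglucan, so neither reaction contained fibres to hold the enzyme. I have no reason to add more BSA or set up a retention assay.

I will do the ordinary analysis. I will subtract the blanks, correct for product recovery and fit the linear part of each time course. Then I will divide the mean cellulose acetate rate by the mean xyloglucan rate, taking the uncertainty from the triplicates. My legend will give the conditions and say "water-soluble cellulose acetate", so that nobody takes the figure to describe native fibres.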